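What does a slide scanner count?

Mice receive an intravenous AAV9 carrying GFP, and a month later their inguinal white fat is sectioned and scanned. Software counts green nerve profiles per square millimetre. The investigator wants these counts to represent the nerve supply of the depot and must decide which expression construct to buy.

An axon turns green only if its neuron both receives the vector and runs its promoter. For each class, therefore, counted profiles ≈ true profiles × fraction transduced × fraction of those expressing detectably. With hSyn1, the last factor can approach zero for tyrosine hydroxylase and CGRP fibres, despite native synapsin. Anti-GFP cannot amplify absent protein. Buy EF1α, which expresses in both classes with fewer non-neuronal signals than CAG, and obtain selectivity from counterstains or Cre. Because laboratories' findings conflict, estimate the combined fraction yourself by dividing double-stained profiles by all marker-positive profiles.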